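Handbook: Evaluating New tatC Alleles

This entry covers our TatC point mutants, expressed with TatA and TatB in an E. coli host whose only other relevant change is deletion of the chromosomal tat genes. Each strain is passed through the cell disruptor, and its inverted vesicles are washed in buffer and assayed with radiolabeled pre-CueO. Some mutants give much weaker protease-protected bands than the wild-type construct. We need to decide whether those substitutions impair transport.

A rushed reading could call a mutant defective when its sample simply contains less TatC or leakier vesicles. Routine controls settle that. Loss of the glycolipid MPIase is a further concern after solubilization and reconstitution, but these membranes remain intact and need no supplement.

1. Match total membrane protein and immunoblot the Tat subunits, because poor expression can mimic poor function.
2. Check ATP-driven proton pumping in each preparation, because transport depends on the proton motive force.
3. Incubate with precursor for 45 minutes at 37°C, using 1 mM ATP, 1 mM MgSO4 and a regenerating system to sustain the energy supply.
4. Remove external substrate with proteinase K (0.5 mg/mL, 25°C, 20 minutes), then add trichloroacetic acid to stop digestion and collect protein.
5. Divide all protected CueO by its loading-corrected input, so that differences in cleavage do not distort the score.
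6. Include empty-vector membranes and a detergent-treated digest to define background.

If expression and energization match the wild type, record reproducibly weaker protection as a transport defect of that allele.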